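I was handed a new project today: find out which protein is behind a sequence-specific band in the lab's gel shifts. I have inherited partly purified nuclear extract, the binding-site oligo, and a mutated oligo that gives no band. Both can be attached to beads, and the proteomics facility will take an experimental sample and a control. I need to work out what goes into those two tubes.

Above all, I must swap supernatants between bead types. Half the extract meets mutant beads, and what stays unbound goes onto fresh wild-type beads. The other half meets wild-type beads, then fresh mutant beads. My two tubes get the second-round eluates.

If I bound only once, nonspecific proteins could hide the factor, and traces of it on mutant beads could make me reject it. With the swap, I preclear both halves and drain the factor from my control. I'll check by gel shift that only the wild-type beads deplete activity in round one.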